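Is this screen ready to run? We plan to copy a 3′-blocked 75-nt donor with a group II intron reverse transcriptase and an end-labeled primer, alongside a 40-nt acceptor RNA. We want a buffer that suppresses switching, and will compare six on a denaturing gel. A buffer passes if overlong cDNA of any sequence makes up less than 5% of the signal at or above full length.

You needn't worry that longer cDNAs look brighter, because each carries one end label.

Sorting by size does lump unlike molecules together, much as secreted and full-length amyloid precursor protein can share a western blot band. Your enzyme can jump into another blocked donor, and free primer can apparently start at template ends, so even a 115-nt cDNA may lack acceptor. Anyone reporting switching specifically to that acceptor would need to sequence the bands and count only the appropriate share.

That confusion matters only when the hidden products belong in different categories. Your rule counts overlong cDNA of any sequence, so identifying it could not change a single pass or fail.

Go ahead. Sum the signal above the full-length band and its short non-templated additions, divide by everything at or above full length, and apply your 5% cutoff.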